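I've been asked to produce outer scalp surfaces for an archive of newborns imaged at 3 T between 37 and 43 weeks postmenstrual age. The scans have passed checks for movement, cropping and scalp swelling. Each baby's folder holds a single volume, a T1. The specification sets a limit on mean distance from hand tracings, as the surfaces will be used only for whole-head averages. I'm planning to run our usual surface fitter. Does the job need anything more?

The trouble I remember with neonatal scalp fitting comes when the program is given T2 on top of T1. The surface can then stray much further from T1 tracings in places, while the mean worsens only slightly. These folders contain just a T1, so there is no second contrast to bring that penalty in.

Would I gain by thresholding instead? Its attraction is that it can greatly reduce the worst local error. I'd want that if someone were measuring depth beneath a particular sensor or shaping something to fit the skin. Here only average accuracy matters, and on that measure T1-only fitting is sound. Thresholding can even have a marginally higher mean, so it offers no reason to change methods.

The unsuitable scans have already been screened out. I'll run the fitter on the T1 volumes as planned, look over the outlines as I normally do, and report the mean distance from the tracings.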